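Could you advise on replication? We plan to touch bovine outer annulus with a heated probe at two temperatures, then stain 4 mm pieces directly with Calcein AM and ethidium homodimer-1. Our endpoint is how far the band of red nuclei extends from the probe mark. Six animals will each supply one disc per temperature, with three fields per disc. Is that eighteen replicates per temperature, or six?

Before counting replicates, I checked whether soaking dyes into dense tissue could distort your measurement, since cells that a dye never reaches go unseen. In outer annulus, calcein can miss live cells, probably through poor penetration, so healthy tissue reads about 3% viable instead of 90%. That is why viability percentages call for collagenase pretreatment and fresh live controls.

However, the error needs green cells to enter the calculation. You are measuring the positions of red nuclei, and ethidium still labels those in undigested tissue. Sparse green cannot move that boundary.

Stain directly as planned. Average the three fields within each disc, and compare temperatures as six pairs, matched by animal.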